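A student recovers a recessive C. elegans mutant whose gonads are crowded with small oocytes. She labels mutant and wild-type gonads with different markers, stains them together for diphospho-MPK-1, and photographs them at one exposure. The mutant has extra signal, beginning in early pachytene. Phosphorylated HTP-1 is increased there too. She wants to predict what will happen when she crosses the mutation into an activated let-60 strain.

1. The extra signal begins in early pachytene. Why does that matter?

Precocious activation there is linked to Ras-driven small oocytes, and her substrate staining agrees.

2. When would brighter staining be misleading?

It can mislead when confined to the loop with normal oocytes. Loss of rskn-1 gives that pattern, yet suppresses activated Ras and enhances weak mpk-1. Her mutant has neither feature.

3. What should she predict?

She should take the ordinary reading of increased signaling, predict enhancement of activated let-60, and make the cross.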